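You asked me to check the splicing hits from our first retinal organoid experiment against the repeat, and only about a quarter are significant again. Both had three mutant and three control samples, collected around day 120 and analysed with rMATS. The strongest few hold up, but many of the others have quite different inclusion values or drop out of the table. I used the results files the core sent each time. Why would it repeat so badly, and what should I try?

Most likely the first list contained many noisy calls. With three samples per group, rMATS readily flags events on few reads, and modest real effects often miss significance the second time. Strong hits holding up fits that.

First, filter both JC tables to at least 20 junction reads per sample, take the first experiment's hits with FDR below 0.05 and absolute delta PSI above 0.1, and plot their delta PSI against the repeat, regardless of significance there. Match by coordinates and strand, since event IDs change between runs, and check that the mutant was b1 both times or b2 both times. Good agreement means the problem was mostly coverage and thresholds.

The missing events could also reflect different processing. For example, rMATS builds events from the annotation, so a broader one can add both real and false hits from the same reads. Ask the core for the BAMs, commands, annotation versions and library details, then rerun all twelve together to get one event list, comparing genotypes within each experiment.

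If well-covered events still disagree, suspect organoid maturity or composition, which vary considerably at day 120 and strongly affect splicing. Run a PCA and compare CRX, NRL, VSX2 and RPE markers. If those differ, model batch and genotype together in DEXSeq or LeafCutter.

I'd take the events that agree in both experiments, and have split reads across every junction of both forms with genotypes pooled, into RT-PCR on an independent differentiation, ideally with a second mutant clone.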